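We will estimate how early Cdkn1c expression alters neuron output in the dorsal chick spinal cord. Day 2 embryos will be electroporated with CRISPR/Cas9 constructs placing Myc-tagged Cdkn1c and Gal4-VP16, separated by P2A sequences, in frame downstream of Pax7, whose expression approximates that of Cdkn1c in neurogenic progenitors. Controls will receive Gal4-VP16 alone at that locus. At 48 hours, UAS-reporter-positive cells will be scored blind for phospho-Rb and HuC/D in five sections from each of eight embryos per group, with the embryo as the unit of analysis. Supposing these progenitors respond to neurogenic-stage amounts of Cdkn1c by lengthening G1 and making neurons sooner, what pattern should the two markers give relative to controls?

I first want to know what separates the groups besides early Cdkn1c. Both undergo electroporation, cutting at Pax7 and Gal4-VP16 expression, so those burdens should largely cancel. The longer insert might integrate less often or give less Gal4, but I am scoring fractions among labelled cells, and UAS amplification should make modest differences unimportant. The reporter should also persist into young neurons after Pax7 switches off.

Could the dose be so high that it simply forces cells out of cycle? That would need considerably more protein than neurogenic progenitors normally contain. Here the endogenous Pax7 locus sets transcription at roughly the appropriate level, and P2A releases Cdkn1c as a separate protein subject to its own turnover. Translation and the Myc tag could shift the amount somewhat, but I see no reason to expect the excess produced by a strong plasmid promoter.

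One error would not cancel: lengthening G1 leaves more progenitors phospho-Rb-negative, so counting all negative cells as neurons would inflate the effect in the Cdkn1c group. However, HuC/D identifies neurons independently, and 48 hours allows time for it to appear.

I therefore expect a lower phospho-Rb-positive fraction and a higher HuC/D-positive fraction among reporter-positive cells than in controls, with the extra neurons lying laterally in the mantle zone. Double-negative cells may also increase, representing progenitors in prolonged G1 or newborn neurons, so the fall in phospho-Rb may exceed the rise in HuC/D. That rise is the evidence for earlier neuron production, although it need not mean more neurons in the end, since the progenitor pool is spent sooner.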